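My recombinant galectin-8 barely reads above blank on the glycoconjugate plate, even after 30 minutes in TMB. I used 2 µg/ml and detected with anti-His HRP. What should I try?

My best bet is that too little galectin survives the washes. At 2 µg/ml you have only about 55 nM, and many galectin interactions are micromolar. Titrate from 0.3 to 30 µg/ml, and try precomplexing to add avidity: incubate 10 µg/ml galectin with about 2 µg/ml anti-His HRP for 30 minutes, then add dilutions to the plate for 1 to 2 hours. Wash three times quickly and develop immediately.

Next, check that the plate carries a good ligand. The N-terminal domain strongly prefers 3'-sialylated or 3'-sulfated lactose, while the C-terminal domain favors poly-LacNAc and blood groups A and B. Plain LacNAc can read weakly, and 2,6-sialylation blocks binding. Block with 1% BSA, since the lactose in milk competes, and dialyze thoroughly if you eluted or stored the protein in lactose.

The other candidates are poor tag detection and inactive protein. Confirm that the tag wasn't cleaved off, and keep azide out of the HRP diluent. Galectin-8 has a protease-sensitive linker, so run a gel and look for fragments near 16 to 18 kDa instead of the intact protein around 36 kDa.

One plate should separate these. Coat 3'-sialyllactose-polyacrylamide at 5 µg/ml and asialofetuin at 10 µg/ml overnight, and run the titration on those and your conjugate, with and without 100 mM lactose. Include antibody-only wells and a few coated directly with galectin. If the directly coated wells stay pale, fix the detection or switch to an anti-galectin-8 antibody. If the controls give lactose-inhibitable binding but your conjugate doesn't, it is a poor ligand, poorly coated or poorly presented. Spacer and density can affect binding, so try that glycan on another carrier (albumin if yours is polyacrylamide) and at 4 °C before calling it a non-binder. Good TMB signals usually appear within 5 to 15 minutes.

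If detection works but nothing binds, test a fresh aliquot on lactose-agarose. Protein that flows through probably needs remaking. If it binds and elutes with lactose, dialyze that fraction and retry, or move to fluorescence polarization, which avoids washing altogether.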